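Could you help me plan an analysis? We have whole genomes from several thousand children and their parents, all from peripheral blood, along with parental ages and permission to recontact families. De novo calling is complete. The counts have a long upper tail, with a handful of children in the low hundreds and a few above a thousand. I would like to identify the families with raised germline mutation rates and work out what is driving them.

I would avoid simply taking the top of the list, because your largest counts may consist mostly of inherited variants. When most of a parent's blood descends from a cell with a deletion, alleles on the missing copy barely register. A child who received that copy gets hundreds of false de novo calls, with convincing allele balance, one-sided phasing and often acceptable parental coverage.

First, define the outliers. Model the expected count as b0 + b1 × father's age + b2 × mother's age, using negative binomial regression with an identity link. For N families, refer studentized residuals to a t distribution on N − 3 degrees of freedom and require P < 0.05/N.

Second, and most importantly, draw a chromosome map of each outlier's calls. One dense patch points to the artifact, whereas real hypermutation covers the genome. Too few cases are known to separate them by count alone.

Third, examine both parents within each patch. You are seeking one whose heterozygous-to-homozygous ratio is unusually low against other samples and who shows occasional alternate reads. Include rejected calls. Reduced coverage supports deletion, though normal coverage leaves copy-neutral loss possible.

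Fourth, resolve ambiguous families by requesting another parental tissue, which should be heterozygous at these sites. Expect many in population databases too, unless your pipeline removed known polymorphisms.

Fifth, count again with the patch masked. A total consistent with parental ages leaves no case for an elevated rate in either parent.

Sixth, rerun the regression without artifactual or low-quality trios, whose counts can obscure the families you want.

Finally, phase the dispersed excesses. Normally about 77% of mutations are paternal. Where one parent contributes significantly too many, review mutational signatures, chemotherapy before conception and biallelic DNA repair defects. Where contributions are even and unusually many allele fractions fall below 0.4, consider postzygotic events, including a clone in the child's blood.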